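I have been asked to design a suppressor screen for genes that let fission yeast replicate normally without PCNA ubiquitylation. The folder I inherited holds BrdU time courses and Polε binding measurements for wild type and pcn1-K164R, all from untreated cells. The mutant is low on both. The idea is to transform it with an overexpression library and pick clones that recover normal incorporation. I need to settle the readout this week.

There is no ligase deletion in this folder, so the whole screen rests on one substitution. That matters because cells lacking Rad18, the ubiquitin ligase, get through bulk replication almost normally. Nor does bound Polε detectably fall without Rad18 or without the SUMO ligase Pli1. I would probably be collecting genes that prop up a partly defective clamp.

Reports from other groups are mixed, so I should see for myself before ordering a library. I'll run wild type, K164R, rad18Δ, pli1Δ and rad18Δ K164R together, timing entry into S phase apart from progression. My readout must appear in both rad18Δ and K164R, and be no stronger in the double.

Increased temperature sensitivity of a Polδ mutant should meet that rule, and it gives me a growth selection. If it does, I'll screen in rad18Δ carrying the Polδ mutation, setting aside hits that help the Polδ mutant just as much alone. Then I'll ask whether the remainder correct the subtler marks of lost ubiquitylation: lagging late regions, reduced loaded PCNA and extra single-stranded gaps.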